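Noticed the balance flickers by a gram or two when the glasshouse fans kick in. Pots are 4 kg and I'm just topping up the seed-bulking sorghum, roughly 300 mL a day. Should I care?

No, that's fine for seed bulking. Two grams is 2 mL of water, which is under 1% of your daily top-up and 0.05% of the pot's weight. The sorghum won't notice, and its water use will change far more than that between a sunny day and a dull one.

The flicker is almost certainly the fans pushing air over the leaves and pan, or shaking the bench a little. Take the middle reading and move on to the next pot. Getting within 20 to 30 g of your target is plenty, so there's no need to wait for the display to settle.

If it annoys you, either of these should help:

- Move the balance out of the direct draught and onto something solid, such as a paving slab.
- Turn on its averaging or unstable-environment setting, if it has one.

As the plants grow, their own weight counts towards the target, so nudge it up every couple of weeks by watering a few pots thoroughly, letting them drain and reweighing. That keeps them well supplied through flowering and grain fill. If the pots drain freely and you don't need the records, you could also skip the balance and just water until a little runs from the bottom.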